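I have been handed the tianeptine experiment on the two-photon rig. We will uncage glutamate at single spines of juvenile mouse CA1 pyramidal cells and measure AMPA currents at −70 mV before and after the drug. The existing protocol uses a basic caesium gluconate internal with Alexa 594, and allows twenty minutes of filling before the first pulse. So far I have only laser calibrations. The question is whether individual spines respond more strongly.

While dye enters, polyamines will leave. That alone can enlarge AMPA currents, even at −70 mV, and mask tianeptine, which apparently relieves polyamine block, as δ agonists seem to. I'll add **100 µM spermine** to the internal.

Since labs disagree, I'll interleave spermine-free cells and follow electrically evoked EPSCs during filling. Amplitude at 10–15 minutes divided by that of the first 30 seconds should stay near one with spermine. Enhancement should survive GABA-A blockade. Direct µ enhancement is disputed, so any µ agonist gets tested with and without blockade.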